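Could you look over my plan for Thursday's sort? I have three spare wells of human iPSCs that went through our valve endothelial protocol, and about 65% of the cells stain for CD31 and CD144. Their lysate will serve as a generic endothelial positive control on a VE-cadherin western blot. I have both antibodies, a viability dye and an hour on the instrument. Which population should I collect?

The usual first choice is the whole CD31+ CD144+ population, and here it is right. That gate causes trouble when results are attributed to endocardium, because valve protocols also yield vascular cells. You would then collect live LEPR+ CLDN5− cells, exclude CLDN5+ cells, and avoid selecting on NPR3, which valve endothelium lacks. Your lysate, however, is a generic endothelial control. Both subtypes make VE-cadherin, so neither is a contaminant. Gate live singlets, collect all the double-positive cells, then wash and lyse them as planned.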